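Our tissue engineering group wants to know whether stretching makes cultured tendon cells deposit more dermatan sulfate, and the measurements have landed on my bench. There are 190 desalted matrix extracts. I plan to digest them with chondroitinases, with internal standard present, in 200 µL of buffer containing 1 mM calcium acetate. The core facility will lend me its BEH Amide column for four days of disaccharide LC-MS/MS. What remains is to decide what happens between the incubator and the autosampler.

I should finish each digestion and then add EDTA to 2.5 mM, which means 10.5 µL of 50 mM stock per well, calibrators and blanks too. That exceeds my 1 mM calcium, provided the extracts contribute little calcium or magnesium, which I will confirm.

Heating alone is tempting because it kills the enzymes. But the borrowed column is what needs the EDTA. Unchelated digests reportedly wear down its separation fast, and poorly resolved isomers could masquerade as extra dermatan sulfate. A protein filter cannot hold back calcium ions.

Next I will hold the sealed plate at 95 °C for 10 minutes and spin twice at about 3,400 × g for 5 minutes, first to clarify and then through 30 kDa regenerated cellulose. That choice avoids the PEG-like leachates associated with polyethersulfone and polypropylene plates. Filtrates go into glass inserts with one volume of acetonitrile.

This advice traces to one laboratory, and calcium's responsibility is assumed. I will validate it for my extracts, including suppression, and watch a pooled sample's isomer separation daily.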